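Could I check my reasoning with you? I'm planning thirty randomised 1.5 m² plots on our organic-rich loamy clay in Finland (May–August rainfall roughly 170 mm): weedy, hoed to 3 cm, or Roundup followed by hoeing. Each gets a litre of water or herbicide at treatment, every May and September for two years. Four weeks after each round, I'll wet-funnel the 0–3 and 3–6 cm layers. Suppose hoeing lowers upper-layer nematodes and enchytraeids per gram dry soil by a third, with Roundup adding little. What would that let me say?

The design offers two comparisons. Hoed against weedy plots measures the effect of hoeing, including the loss of plants, while Roundup plus hoeing against hoeing alone measures what the herbicide adds to that practice.

Moisture deserves consideration because both animal groups depend on water films. Hoeing exposes and loosens the surface, although removing weeds also reduces transpiration. The litre applied is only about 0.7 mm and is equal across plots, so it is negligible. Summer rainfall averages roughly 40 mm per four weeks, and an organic-rich clay retains water well, making a difference severe enough to distort extraction by a third unlikely over repeated rounds. Expressing counts per gram of dry soil removes the effect of water on sample mass, and the same weighings will show any moisture difference. Moreover, if hoeing does reduce populations by drying the surface, that is part of its effect and does not confound the randomised comparison.

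Downward movement could also lower the upper count without killing animals. The 3–6 cm samples address this: displacement large enough to explain the loss should produce a noticeable gain there. Enchytraeids can move deeper still, so the conclusion is best stated as abundance at the sampled depths.

The supposed result would therefore support the straightforward reading. In this soil, repeated hoeing lowers extractable nematodes and enchytraeids in the top 3 cm by about a third, measured four weeks after treatment, and applying Roundup beforehand causes little further change over two years. The confidence interval between the two hoed treatments shows how large an added effect remains possible. The finding applies to that formulation and dose in hoed ground; it does not describe Roundup used alone, or separate physical injury from the loss of roots and cover.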